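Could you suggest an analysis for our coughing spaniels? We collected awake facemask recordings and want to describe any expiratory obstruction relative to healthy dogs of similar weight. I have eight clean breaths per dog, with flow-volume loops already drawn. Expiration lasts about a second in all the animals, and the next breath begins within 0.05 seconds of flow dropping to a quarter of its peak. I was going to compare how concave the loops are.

Go ahead and score concavity on each loop, dividing peak expiratory flow by mid-volume expiratory flow, then compare the per-dog medians between groups. Loops become misleading when rapid emptying gives way to a drawn-out trickle, as can happen in severe bronchial collapse. That phase uses much time and little volume, so it calls for time plots. Your spaniels spend only about a twentieth of expiration finishing at low flow, which leaves no prolonged phase for the loops to conceal. Your planned analysis suits these recordings.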